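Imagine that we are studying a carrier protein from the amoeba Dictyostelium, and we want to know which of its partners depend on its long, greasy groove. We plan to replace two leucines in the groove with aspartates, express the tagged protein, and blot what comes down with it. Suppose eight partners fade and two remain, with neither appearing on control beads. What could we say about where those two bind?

We could say that they tolerate two aspartates. It is tempting to add that they must bind somewhere else, but consider human TRC40, overexpressed in cultured cells. Put aspartates in its groove and most clients bind less, while golgin-84 and CASP both stay. Now put lysines at the same positions. Golgin-84 binding falls substantially, while CASP still binds more than it does to the parent. One mutant makes those proteins look alike, and the second separates them. Our amoeba's carrier need not follow TRC40, but the eight fading bands cannot tell us whether it does.

So our first step is to make the lysine mutant, changing exactly the same two leucines. This is the step that adds the missing information.

Next, we grow four cultures together, carrying empty vector, the parent bait, the aspartate mutant and the lysine mutant. We prepare cytosol from each, leaving out detergent, which can disturb greasy contacts, and crosslinker, which can tie bystanders to the bait. We do the pull-downs in parallel and load them on one gel.

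Then we blot for both survivors. We don't choose between them by looking at their sequences, as that would be guessing. We also blot for a known groove client, which should drop with the aspartates, and for the bait itself. Divide each partner band by its bait band, since half as much bait can easily pass for half as much binding.

Finally, we compare each mutant with the parent, using the empty-vector lane to judge background. A partner that stays above background with both charges makes a reasonable case for another site, though we would still have to find that site. That one goes on to mapping. A partner that falls with either charge is groove-sensitive, and we put it with the other eight.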